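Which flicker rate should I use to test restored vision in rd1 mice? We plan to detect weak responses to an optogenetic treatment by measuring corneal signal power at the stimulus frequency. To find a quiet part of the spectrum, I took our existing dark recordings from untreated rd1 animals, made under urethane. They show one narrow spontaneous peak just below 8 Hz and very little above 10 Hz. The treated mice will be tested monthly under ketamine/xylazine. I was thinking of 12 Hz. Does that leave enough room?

Probably not, because 12 Hz is likely to sit in the middle of the spontaneous rhythm during your actual tests. Urethane slows the rd1 oscillation and squeezes it into a band about 1 Hz wide, which creates your apparently quiet region. With ketamine/xylazine, expect a peak at 10-15 Hz and roughly 5 Hz wide, close in frequency to that of isolated retina. It could bury a weak response or be mistaken for restored vision.

Collect new dark baselines using your testing anaesthetic, with ketamine at 87.5 mg/kg and xylazine at 10 mg/kg intraperitoneally and no benzodiazepine. Spontaneous breathing is fine. Filter five-second epochs at 1-45 Hz, remove artefacts and average each eye's spectra. Fit log power with an aperiodic background plus Gaussians, taking the width as 2.355 standard deviations.

Then choose a rate that your opsin can follow, clear of every animal's peak and of breathing at 1-3 Hz. Include a no-flicker recording at each visit, and do not use the urethane files as controls. The size of the shift rests on few animals, so let your own baselines decide.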